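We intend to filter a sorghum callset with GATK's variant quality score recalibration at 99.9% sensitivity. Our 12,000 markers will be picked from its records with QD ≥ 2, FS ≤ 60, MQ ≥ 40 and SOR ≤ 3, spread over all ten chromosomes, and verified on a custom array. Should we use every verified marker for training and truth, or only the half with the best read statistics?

Whenever one method vouches for the examples and another measures them, I ask whether some are real but badly measured. Those can drag down any threshold obliged to keep them. With an off-the-shelf array, markers that are poorly called in your reads lower the tranche cutoff and probably teach the model to accept artifacts, so such lists need hard filtering first.

That requires failing records among the markers, however, and yours will be drawn from passing records of the very callset you are recalibrating. The hard filters would remove nothing. Halving the list would discard sound examples and narrow the model's picture of a good SNP.

Use every verified marker as both training and truth. Give the resource a prior of about 13, recalibrate the raw callset and apply the 99.9% tranche as planned.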